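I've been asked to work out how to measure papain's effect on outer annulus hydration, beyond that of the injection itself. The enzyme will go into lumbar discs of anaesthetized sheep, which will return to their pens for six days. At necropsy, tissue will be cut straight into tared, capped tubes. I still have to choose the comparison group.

Whatever I choose will have six days in which to change, and a control that gains water makes its partner seem to lose it. Cultured discs can mislead in just this way: control outer annulus swells while papain tissue stays near fresh values. Not every lab sees it, so in culture I would check against day 0 discs.

But that artifact needs an excised disc with a bath to draw from. These discs stay inside the animal, with their ligaments and muscles, and never meet medium. Any change from the needle or injected fluid is exactly what I want the control to capture.

Vehicle-injected discs in the same sheep will do. I'll randomize spinal levels to papain or vehicle, weigh about 50 mg of outer annulus at once, lyophilize to constant mass, and compare percentage water within animals.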